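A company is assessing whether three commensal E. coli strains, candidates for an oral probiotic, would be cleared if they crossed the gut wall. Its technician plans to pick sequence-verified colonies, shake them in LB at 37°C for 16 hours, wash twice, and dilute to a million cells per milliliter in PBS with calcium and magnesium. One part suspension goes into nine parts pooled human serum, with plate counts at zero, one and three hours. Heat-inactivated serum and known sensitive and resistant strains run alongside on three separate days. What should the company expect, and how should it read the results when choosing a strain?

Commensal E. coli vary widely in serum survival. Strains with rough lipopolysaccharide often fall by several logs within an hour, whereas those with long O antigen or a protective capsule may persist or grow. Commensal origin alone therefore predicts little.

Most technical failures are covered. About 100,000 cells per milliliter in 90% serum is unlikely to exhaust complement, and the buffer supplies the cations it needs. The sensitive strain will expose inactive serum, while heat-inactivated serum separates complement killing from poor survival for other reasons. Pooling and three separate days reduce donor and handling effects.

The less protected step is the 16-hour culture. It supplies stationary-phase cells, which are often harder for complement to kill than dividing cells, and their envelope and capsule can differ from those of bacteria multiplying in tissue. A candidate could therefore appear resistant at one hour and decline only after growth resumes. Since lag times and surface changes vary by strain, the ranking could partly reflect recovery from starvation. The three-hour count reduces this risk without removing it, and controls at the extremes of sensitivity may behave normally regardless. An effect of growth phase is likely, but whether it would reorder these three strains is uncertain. Age is only part of a culture's history, however. Would cells fed on LB have the same surface as cells living in the gut? Nutrition can alter the envelope that complement attacks, which justifies a check but does not predict its outcome. The direction is known only from experiment: some E. coli that die in serum after LB survive or multiply after glucose minimal medium. Limited evidence suggests that gut-derived cells behave more like the latter.

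The company should grow every candidate and control in both LB and M9 with 0.4% glucose, without yeast extract or casamino acids. It should match growth phase between media, then wash and assay promptly without recovery in broth. Each strain should be judged on its highest survival, with any increase in counts reported as growth. The preferred candidate is killed after both media while surviving in heated serum. Killing after LB alone cannot clear a strain, and even consistent killing shows only complement susceptibility.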